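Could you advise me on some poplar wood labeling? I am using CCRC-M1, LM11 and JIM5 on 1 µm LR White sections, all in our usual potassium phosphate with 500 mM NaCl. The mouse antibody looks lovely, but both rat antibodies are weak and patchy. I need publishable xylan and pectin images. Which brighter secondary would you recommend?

This pattern can arise when LM and JIM antibodies share the salty CCRC buffer, where their binding may be inconsistent. A brighter secondary cannot detect primary that has washed away. Put LM11 and JIM5 on their own slides, and use 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl for all their washes and for diluting your existing secondary. This advice rests on limited Arabidopsis experience, so run neighboring poplar sections in your old buffer too, matching exposures and including positive and no-primary controls. If specific labeling improves, repeat your series in low salt.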